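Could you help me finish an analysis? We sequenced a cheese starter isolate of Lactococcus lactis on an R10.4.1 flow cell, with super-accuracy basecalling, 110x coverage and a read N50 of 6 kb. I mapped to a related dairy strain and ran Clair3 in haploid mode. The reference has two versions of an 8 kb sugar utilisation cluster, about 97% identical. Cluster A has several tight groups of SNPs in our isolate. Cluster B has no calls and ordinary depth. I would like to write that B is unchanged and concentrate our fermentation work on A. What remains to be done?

Hold that sentence until you have evidence from B itself. When a long repeat carries many variants, even accurate reads can fit the wrong reference copy better. They dilute the true allele, and a haploid caller may pass over the mixture silently. Your depth can look ordinary because A and B trade reads. Here is my plan.

1. Establish the repeat boundaries. Run `nucmer --maxmatch --nosimplify -p self ref.fa ref.fa`, then `show-coords -rTH -I 60 self.delta`. Drop matches of a region to itself and merge the rest.

2. Count differences per 100 bp and compare both clusters with the rest of the genome. Include mismatches that appear in the pileup but were never called, or B will look quiet by definition.

3. Tabulate base counts along all of A and B. An unchanged B should show almost nothing but reference bases. Mixtures well above your single-copy noise suggest misplaced reads, particularly if one allele belongs to the other cluster. Check between A's calls too, since a missed SNP can sit beside a correct one.

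4. Call again with Medaka, choosing the model that matches your basecaller. It may recover what Clair3 dropped, although evidence for that advantage is slim. Most other callers can miss the same sites, so their agreement adds little.

5. Spend most of your effort separating the clusters. Select reads extending well into unique sequence, preferably on both sides, and count them. With your N50, spanning reads will be a minority. A de novo assembly across each cluster also serves. Confirm that the mixtures vanish, then compare each consensus with its reference. If they remain, investigate a third copy or a mixed starter culture.

6. Describe B as identical only if its own reads support that. Otherwise write "no variants called; sequence unresolved in a variant-dense repeat", and keep B in your fermentation work.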